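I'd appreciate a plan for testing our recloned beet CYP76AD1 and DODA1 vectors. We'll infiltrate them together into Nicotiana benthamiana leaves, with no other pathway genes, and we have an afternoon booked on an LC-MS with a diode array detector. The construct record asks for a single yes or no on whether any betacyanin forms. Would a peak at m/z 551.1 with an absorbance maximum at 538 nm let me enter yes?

Yes, those two measurements are enough for your purpose.

They fall short when someone wants to name the compound. In these leaves, the two beet genes without an added glucosyltransferase give mainly gomphrenin I, which is easily mislabelled as betanin because it has the same mass and absorbance maximum. Distinguishing them takes retention times against both standards. Your record, however, asks only whether any betacyanin forms. Both isomers are betacyanins, so either gives the same answer, and you can use the ordinary procedure.

1. Infiltrate the two constructs together into several leaves. Agrobacterium cultures diluted to OD600 0.2 are suitable for 35S-driven genes.
2. Infiltrate comparable leaves with an empty vector, so that you can recognise background signals from the tissue.
3. After your usual expression period, harvest similar amounts of each tissue and extract them identically. Keep the extracts cool and out of strong light, and clear them before injection.
4. Run your normal reversed-phase pigment method, recording visible spectra and positive-ion mass spectra. It doesn't need to separate the isomers.
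5. Look for a peak with a maximum at 538 nm and a corresponding [M+H]+ signal at m/z 551.1. Check that it is absent from the empty-vector extract.

Expect a modest signal, since this pair yields much less betacyanin than the complete pathway does. A small peak is therefore no reason to reject the vectors. Yellow betaxanthins will accompany it in varying proportions, so rely on the instrument more than on the shade of the leaf.

You don't need to buy isomer standards or add another gene. If the peak is there, enter yes, write "betacyanin detected", and put the vectors into use.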